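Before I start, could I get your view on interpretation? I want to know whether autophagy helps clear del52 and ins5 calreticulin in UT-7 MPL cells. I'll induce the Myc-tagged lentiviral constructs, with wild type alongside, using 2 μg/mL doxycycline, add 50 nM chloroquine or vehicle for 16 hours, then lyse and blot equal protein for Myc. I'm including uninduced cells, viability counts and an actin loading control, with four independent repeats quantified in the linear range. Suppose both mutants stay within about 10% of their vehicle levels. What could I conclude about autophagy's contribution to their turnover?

At first sight, unchanged levels would suggest that autophagy contributes little, since blocking a major disposal route for 16 hours should make the mutants accumulate. But that depends on the lysosomes actually being inhibited, and your chloroquine is at 50 nM. The usual range is roughly 10–100 μM, some 200 to 2,000 times higher. Chloroquine is a weak base that has to build up in lysosomes enough to overcome their buffering and proton pumping, and I wouldn't expect 50 nM to do that appreciably. None of your controls would reveal a failed block.

Could 50 μM have been intended? I'd titrate around 10–50 μM, watching viability, and confirm that LC3-II and p62 accumulate in the same lysates. Bafilomycin A1 at about 50–100 nM for a few hours would be a useful second inhibitor.

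As planned, then, you could conclude nothing about autophagy's contribution. At this dose I'd expect flat bands whether or not it clears del52 and ins5.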